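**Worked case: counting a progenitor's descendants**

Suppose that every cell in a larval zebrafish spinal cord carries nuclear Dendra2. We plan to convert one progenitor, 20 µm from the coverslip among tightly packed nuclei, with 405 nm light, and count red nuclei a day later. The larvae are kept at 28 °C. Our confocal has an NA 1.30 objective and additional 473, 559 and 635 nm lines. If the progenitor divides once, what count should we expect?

The plan uses a single beam to make a lasting change at one depth in material that responds at every depth. Light must pass through that material on its way to and from the focus, and it can act all along the route. A confocal pinhole hides those planes from the detector but does not shield them.

Here the responsive material includes the nuclei above and below the progenitor. The count is therefore likely to exceed two, and the extra nuclei would be mistaken for extra divisions. Turning down the violet laser does not solve this.

To start from one cell, use primed conversion, in which blue light creates a fleeting intermediate that red light converts. The need for both beams probably explains why conversion concentrates at their shared focus. No beam-separating optics are required. At this depth and aperture, gel measurements suggest a zone about 4 µm thick, against 12 µm with violet light.

Set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample. Scan a 4–5 µm circle inside the nucleus with both together, at about 2 µs per pixel, for several seconds to a minute. Follow only larvae whose initial z-stack shows one red nucleus in side view.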